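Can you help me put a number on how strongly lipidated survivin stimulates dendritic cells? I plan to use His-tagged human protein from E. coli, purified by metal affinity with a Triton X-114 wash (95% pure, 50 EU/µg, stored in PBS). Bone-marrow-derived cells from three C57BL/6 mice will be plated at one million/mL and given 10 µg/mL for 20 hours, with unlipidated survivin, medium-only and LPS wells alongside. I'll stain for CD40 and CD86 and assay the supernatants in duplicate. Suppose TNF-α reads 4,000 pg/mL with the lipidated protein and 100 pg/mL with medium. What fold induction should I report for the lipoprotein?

Let's imagine we publish a number, and it later fails to hold for synthetic or cleaner material, although our medium wells were quiet and our LPS wells responded. What else went in with the protein?

We multiply 50 EU/µg by 10 µg/mL and get 500 EU/mL. At roughly 10 EU per nanogram, that is about 50 ng/mL of LPS, despite the Triton wash. These dendritic cells respond to well under 1 ng/mL, so the contaminant alone could plausibly give 4,000 pg/mL of TNF-α and raise CD40 and CD86.

Would unlipidated survivin warn us? Only if it carried comparable endotoxin. It is a separate preparation, and lipidated proteins tend to retain LPS, so a quiet control could simply be cleaner. The lipid may well stimulate TLR2, but we cannot subtract the LPS contribution from a potentially saturated response.

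We therefore have 40-fold induction by the preparation, and no reportable figure for the lipoprotein itself. We should repurify to roughly 0.01 EU/µg or less, or run a dose series on TLR4-deficient cells, confirming that 500 EU/mL of LPS leaves them quiet. Induction that survives there and disappears without TLR2 is what we can credit to the lipoprotein.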